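Seeing several fluorescent proteins leave the endoplasmic reticulum late in starved cells, a hasty reader declares export slow. But if all were held by the same tether, sluggish release could possibly explain every delay. Tests with a step in common can repeat one error.

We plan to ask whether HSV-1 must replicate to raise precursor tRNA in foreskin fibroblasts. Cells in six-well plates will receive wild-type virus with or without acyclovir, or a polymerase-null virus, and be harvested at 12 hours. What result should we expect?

Drug and deletion converge on one step, as the cargoes do on their tether, and inherit the same side effects. Here, both deprive the cell of viral templates, sharply lowering viral RNA. Expect both to abolish induction, making replication look essential.

It is not essential for this response, which possibly follows the amount of viral RNA instead. Before claiming dependence:

1. Add an ICP4-deficient mutant, which fails to replicate for a different reason and transcribes its immediate-early genes heavily. Expect induction resembling wild type.
2. Measure genomes by qPCR in every condition, including mock.
3. Add spike-ins to equal amounts of total RNA before ribosomal depletion. Compare viral reads per million spike-in reads, including under acyclovir.
4. Confirm the mutant's induction with a second assay. If it holds without genome amplification, report that replication is not strictly required.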